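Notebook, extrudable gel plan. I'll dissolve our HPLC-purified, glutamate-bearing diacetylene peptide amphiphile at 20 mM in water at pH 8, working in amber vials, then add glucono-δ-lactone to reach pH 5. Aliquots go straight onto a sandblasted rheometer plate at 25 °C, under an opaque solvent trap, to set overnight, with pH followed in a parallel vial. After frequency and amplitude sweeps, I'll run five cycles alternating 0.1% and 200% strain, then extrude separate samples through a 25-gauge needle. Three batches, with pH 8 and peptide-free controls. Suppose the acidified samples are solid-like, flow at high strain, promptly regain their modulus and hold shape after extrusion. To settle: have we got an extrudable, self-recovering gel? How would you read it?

The claim here is about mechanical behaviour, so I am asking what else could produce those observations. My first thought is the diacetylene. Once packed into fibres, it can polymerise under ultraviolet light, leaving a material different from the one intended. Amber vials and an opaque trap cover the long exposures, however, and 25 °C gives little reason to expect thermal polymerisation. Even a trace of polymer would not undo the observation that the material flows and recovers.

Slip is the more tempting explanation. A gel that lets go of the plate at 200% strain and grips again at 0.1% can mimic recovery, and neither liquid control would reveal it. But this sample sets directly against a sandblasted surface, which makes slip less likely. Internal fracture could give a similar trace, although prompt recovery over five cycles argues against lasting damage. Separate samples also hold their shape after passing through a narrow needle, which plate slip cannot explain.

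Could overnight drying create a solid skin? The solvent trap limits evaporation, and the pH 8 control should show the same artefact. Continued acidification might disguise damage by building new network, but glucono-δ-lactone hydrolysis should be largely finished by morning, and the parallel vial tracks it. Any remaining drift would be far too slow to explain repeated, prompt rebounds. The peptide-free control addresses any contribution from the acidifier itself.

I would go ahead as planned and read those results as showing an extrudable, self-recovering gel at 20 mM, pH 5 and 25 °C. I am fairly confident, because the rheology and extrusion support each other and the remaining artefacts would struggle to explain both. That conclusion concerns bulk recovery under the tested conditions and does not depend on whether individual fibres heal or simply reconnect.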